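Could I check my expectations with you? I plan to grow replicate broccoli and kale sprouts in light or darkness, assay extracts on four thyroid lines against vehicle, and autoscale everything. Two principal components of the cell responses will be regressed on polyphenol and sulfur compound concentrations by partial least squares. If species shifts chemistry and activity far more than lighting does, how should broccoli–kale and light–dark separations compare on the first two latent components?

Partial least squares finds directions in the chemical data that covary most strongly with the responses, here two principal components of cell activity. If species drives large changes in both blocks, the species contrast carries most of that covariance and should be extracted first.

One concern is that a supervised projection could create the groupings. This is serious when many noisy predictors are fitted to class labels in few samples. Here, however, the model never sees species or lighting labels, and the species difference is stipulated to be real in both chemistry and activity. To reverse the ranking, lighting or noise would have to supply more shared covariance than species does, which is unlikely under that premise. An ordinary principal component plot of the chemistry would provide an easy check.

Autoscaling could also shift the balance, because it gives small but consistent changes the same weight as large ones. That would matter if species affected only one or two abundant compounds while lighting affected most of the others. With a broad species effect, the ranking survives scaling.

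Broccoli and kale should therefore separate clearly, mainly along the first latent component, while light and dark samples sit much closer together within each species. Lighting may appear as a smaller offset on the second component, or the groups may overlap if its chemical effects barely relate to activity. Distances should be read alongside the variance each component explains, since a stretched second axis can exaggerate a minor split.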